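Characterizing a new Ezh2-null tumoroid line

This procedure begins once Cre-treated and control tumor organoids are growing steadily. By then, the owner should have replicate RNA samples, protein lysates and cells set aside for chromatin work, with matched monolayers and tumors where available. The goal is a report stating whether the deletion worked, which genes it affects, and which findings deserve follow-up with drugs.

A rushed report may call the deletion a failure because Hox genes never came on. In mouse KRAS-driven, Trp53-null lung adenocarcinoma, they come on in null monolayers but remain off in tumoroids and tumors. The likely cause is leftover H3K27me3, which persists in tumoroids at Hox and other master-regulator promoters.

1. Set expectations from the matching culture format. In similar tumoroids, anticipate silent Hox clusters and responses from lineage genes that lose the mark, such as lung Foxp2. Monolayer results can mislead even about direction.
2. Run a separate genotype contrast for each system and measure its cell cycle distribution. Merging systems can erase opposing effects. Slower cycling might help EZH1 preserve the mark, but that remains a hypothesis.
3. View absolute Hox counts ahead of filtering. Label silent genes unexpressed, because fold changes near zero counts are noise.
4. Judge the knockout by EZH2 protein and global H3K27me3. These readouts do not depend on any particular gene responding.
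5. Locate the remaining H3K27me3 in tumoroids. Overlap peaks that are absent or reduced at least twofold with genes induced in both tumoroids and sorted tumor cells (log fold change above 0.5, FDR below 0.05). Expression alone is insufficient, since most altered genes may show no loss of the mark.
6. Re-express wild-type and catalytically inactive EZH2 in parallel. Repression by the active enzyme alone supports dependence on methylation.
7. Evaluate drug leads in 3D and in animals. Sensitivities such as that to BET inhibition can go unseen on plastic. Keep treatment lengths comparable so that timing does not confound the comparison.
8. State the limits. This guidance rests on one tumor model, with medium and geometry unseparated, so repeat the count and peak checks in each new tissue. Reassess it for Eed or Suz12 knockouts, which eliminate PRC2 activity, and for EZH2 inhibitors, which can strip more sites than deletion.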